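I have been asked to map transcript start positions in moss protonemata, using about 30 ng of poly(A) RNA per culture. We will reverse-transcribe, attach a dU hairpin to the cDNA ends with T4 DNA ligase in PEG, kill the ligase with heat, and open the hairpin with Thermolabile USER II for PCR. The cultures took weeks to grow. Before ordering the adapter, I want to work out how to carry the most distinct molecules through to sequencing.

My instinct is to avoid columns, but the molecules that count are those whose hairpins open. USER II added to the heated ligation leaves roughly nine in ten of them closed, even though it readily cuts unligated adapter in ligase buffer. A column costs around one in ten and lets most of the rest be cleaved. I should therefore come out about eightfold ahead by cleaning up first.

I will order the dU in the paired stem, since loop positions cut less well. Each cooled 20 µL ligation will be topped up to 50 µL with water, passed through an RNA Clean & Concentrator column, and eluted in 16 µL water. The eluate gets 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL for 15 minutes at 37°C. A second column will remove most adapter fragments, and then I will retitrate the PCR.

Recovery is less certain with trace material, so I will measure it with a small amount of product-sized oligonucleotide before committing the moss.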